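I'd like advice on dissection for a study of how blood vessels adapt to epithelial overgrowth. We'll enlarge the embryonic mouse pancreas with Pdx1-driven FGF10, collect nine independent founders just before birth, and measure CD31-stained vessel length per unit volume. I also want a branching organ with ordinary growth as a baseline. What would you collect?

Most people would worry that a bigger organ simply holds more vessels, but your measurement per unit volume deals with that.

My concern is choosing an untouched baseline from a promoter's reputation. Labels thought to belong to one cell type are often shared by others that nobody checked. Skin immunologists meet this when a macrophage reporter also lights up inflammatory cells of probably different ancestry. Your natural choice would be lung from the same embryo, and if it too overgrows, you could mask the difference you want.

That happens with this construct in roughly every second founder. Lung buds have a trace of Pdx1 activity, which FGF10 seems to prolong by keeping those cells as progenitors. Use nontransgenic littermate organs for your baseline. Collect founder lungs as experimental tissue, and check each lobe separately for abnormal branching and transgene RNA, since the change can be confined to one. Keep even the normal-looking lobes out of the baseline, because they may have been exposed earlier.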